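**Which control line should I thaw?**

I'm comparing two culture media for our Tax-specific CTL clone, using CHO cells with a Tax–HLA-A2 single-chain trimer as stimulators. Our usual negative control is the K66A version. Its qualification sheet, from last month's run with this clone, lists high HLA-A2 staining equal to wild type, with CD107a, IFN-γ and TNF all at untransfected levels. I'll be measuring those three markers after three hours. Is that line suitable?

Yes, thaw the K66A line and run your comparison.

K66A causes trouble when someone borrows it from work on a different peptide or receptor and assumes that it will silence theirs. Some recognition may survive, and the mutation can reduce the amount of trimer on the surface even with the peptide attached. For someone starting afresh, V152E would be the better first candidate, although it too would need testing.

Your qualification sheet settles both concerns. This very line has been checked against your clone, at a high density matching wild type, and it was silent for every marker you intend to use. You aren't extrapolating from another specificity, so rebuilding the control would gain you nothing.

Set up wild-type, K66A and untransfected stimulators with T cells from each medium, keeping the cell ratio constant. Stain for HLA-A2 after the lines recover from thawing, as you normally would. After the three hours, compare the wild-type responses between media, each against its own negative control.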